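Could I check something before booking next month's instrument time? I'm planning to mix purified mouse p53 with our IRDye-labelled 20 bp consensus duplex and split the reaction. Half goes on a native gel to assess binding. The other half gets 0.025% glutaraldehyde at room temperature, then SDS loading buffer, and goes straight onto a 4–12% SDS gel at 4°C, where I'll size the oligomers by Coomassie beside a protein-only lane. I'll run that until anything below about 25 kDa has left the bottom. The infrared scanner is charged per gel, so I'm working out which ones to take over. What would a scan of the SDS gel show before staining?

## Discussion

The usual expectation is a blank scan. Dilute glutaraldehyde links protein lysines efficiently but reacts poorly with duplex DNA, and SDS normally releases anything held noncovalently. A free 20 bp duplex, at about 13 kDa, should leave the bottom during this run. Unstained protein should contribute little infrared signal, and scanning first avoids the fluorescence of Coomassie.

That prediction assumes, however, that DNA escapes unless it is covalently attached, which depends on the complex coming apart. Four p53 core domains assemble on a full consensus site, with linkers leading to the tetramerisation domains and lysine-rich tails, so the protein can wrap around the duplex. Crosslinks within and between these subunits could fasten it around the DNA without any reaction with the DNA itself.

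Could such a short duplex simply slide out? It probably would if the cores unfolded completely, since it has free ends. But the sample goes into loading buffer and straight onto a cold gel, with no heating step described. Under those conditions the duplex should stay annealed, and a crosslinked tetramer may keep enough structure to retain some of it. Infrared detection is sensitive enough that a small retained fraction would be visible. Monomers and dimers would enclose the DNA poorly and should carry much less, if any.

On balance, the scan is likely to show a labelled band at or near the crosslinked tetramer, perhaps with some signal in larger species, with no free probe and essentially nothing in the protein-only lane. This is an inference from the architecture and gentle handling, so confidence is only moderate, and such a band would not by itself prove a covalent link between protein and DNA. It is worth booking a scan for the SDS gel as well as the native gel, and taking it over before staining.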